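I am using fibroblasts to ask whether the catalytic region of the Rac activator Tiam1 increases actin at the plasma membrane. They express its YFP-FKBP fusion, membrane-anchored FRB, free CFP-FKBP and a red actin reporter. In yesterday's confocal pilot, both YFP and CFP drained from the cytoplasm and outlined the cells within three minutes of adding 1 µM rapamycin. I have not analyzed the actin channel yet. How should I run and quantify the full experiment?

Use rapamycin alone, as you did in the pilot. Recruitment becomes a problem when actin retains a fusion and keeps it from diffusing to the anchor, as appears to happen with full-length DAAM1. The sign is that free FKBP moves while the fusion stays behind, and the remedy is a short latrunculin A pulse with rapamycin, followed by latrunculin washout. Both of your proteins arrived within three minutes, so there is nothing to release. Depolymerization would only disturb the network you want to measure.

1. Keep the same four constructs, and choose healthy cells with moderate expression.
2. Record several minutes of baseline at a fixed confocal plane, keeping the cells warm and avoiding saturated pixels.
3. Add 1 µM rapamycin while imaging. Take at least one frame a minute for tens of minutes, and confirm recruitment in each cell.
4. Image a vehicle-treated dish with the same settings. Also give rapamycin to cells lacking the Tiam1 fusion, to reveal effects of the drug or of recruiting FKBP itself.
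5. Subtract background and define the membrane region as the outer 1 µm of the cell. Update that outline in every frame, since Rac activation can move the edge.
6. Divide mean membrane intensity by mean cytoplasmic intensity for both the fusion and actin, and plot the ratios against time.
7. Plot the two regions separately as well, because a dimmer cytoplasm raises the ratio even when the edge gains nothing.
8. Repeat with independent transfections.

If edge actin rises after the fusion arrives and exceeds the controls, recruitment promotes actin accumulation there. That would not mean Tiam1 polymerizes actin itself, since it signals through Rac. Recruiting a catalytically inactive version would test whether the response requires its exchange activity.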